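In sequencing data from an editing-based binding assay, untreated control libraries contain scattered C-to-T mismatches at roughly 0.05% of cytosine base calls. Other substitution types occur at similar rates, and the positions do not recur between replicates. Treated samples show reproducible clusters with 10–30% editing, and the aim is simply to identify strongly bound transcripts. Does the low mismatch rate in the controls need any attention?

No, that looks like ordinary background from reverse transcription, PCR and sequencing. The mismatches are no more common than other substitutions and do not recur between replicates, so nothing suggests real editing in the controls. Your clusters sit 200 to 600 times above that level.

Carry on with the analysis, using routine filters to stop a stray mismatch in a poorly covered transcript from counting as a site. A reasonable starting point is base quality of at least 30, coverage of at least 20 reads, three or more edited reads and at least 5% editing, with each cluster present in two or more replicates. Use the untreated libraries to mask any SNPs or endogenous editing sites.

When ranking transcripts, use the fraction of covered cytosine calls that are edited, because raw counts favour long, abundant RNAs. If you have an enzyme-only or no-primary sample, rank by enrichment over that, since it accounts for RNAs that the deaminase edits readily without being targeted.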